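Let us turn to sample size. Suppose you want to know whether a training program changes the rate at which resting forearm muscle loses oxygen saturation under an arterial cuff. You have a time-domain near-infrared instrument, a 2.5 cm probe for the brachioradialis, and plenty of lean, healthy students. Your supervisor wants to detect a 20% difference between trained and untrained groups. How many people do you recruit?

Most people would borrow a published slope, perhaps 10 points per minute, and plan for a difference of 2. But that slope belongs to certain continuous-wave oximeters. Reported rates depend on sampled volume and algorithm, and neither deeper sensing nor oxygen-consumption arithmetic predicts yours. Expect about 4, making your difference 0.8. For 80% power at the 5% level, each group needs roughly 16 × (standard deviation / difference)². With the same assumed spread, that is six times as many people. Reference data are sparse, so pilot both slope and spread on your own instrument.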